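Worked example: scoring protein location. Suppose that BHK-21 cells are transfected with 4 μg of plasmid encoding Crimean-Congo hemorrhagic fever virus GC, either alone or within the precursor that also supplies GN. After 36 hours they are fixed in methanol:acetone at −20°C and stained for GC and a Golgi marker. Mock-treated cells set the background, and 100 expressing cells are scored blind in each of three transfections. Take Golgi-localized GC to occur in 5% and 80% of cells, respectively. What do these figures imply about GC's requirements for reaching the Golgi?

The figures imply that GC reaches the Golgi inefficiently by itself and depends on something supplied by the precursor, most plausibly GN.

Golgi localization rises from 5% to 80% of expressing cells, a difference of 75 percentage points, or sixteenfold. With 300 cells scored per condition, that is about 15 cells against 240, far beyond counting variation. Scoring only expressing cells prevents a difference in transfection efficiency from producing the gap, while blind scoring limits observer bias. Both groups also share the same fixation, staining and time point.

The natural explanation is that GC alone is largely held in the endoplasmic reticulum, and that association with GN lets it leave and accumulate in the Golgi. The counts do not themselves demonstrate binding, and the precursor supplies other products besides GN, so assigning the effect to GN specifically would take coexpression of the two separate proteins. What this comparison establishes is that efficient Golgi localization of GC requires help from the rest of the precursor.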